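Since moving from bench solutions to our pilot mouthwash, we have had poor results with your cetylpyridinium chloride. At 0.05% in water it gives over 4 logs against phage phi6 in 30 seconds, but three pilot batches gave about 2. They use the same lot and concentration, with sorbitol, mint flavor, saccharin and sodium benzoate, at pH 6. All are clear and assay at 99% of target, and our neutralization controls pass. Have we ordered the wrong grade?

The grade is fine, since the same lot works in water. Most likely, other ingredients are tying up the CPC, which can happen in a clear solution that assays at 99%.

1. Benzoate is my first suspect. It can weaken positively charged CPC, probably by promoting micelles and leaving less free to attack phi6's envelope. Even 0.1% sodium benzoate is roughly a fivefold molar excess. It also preserves poorly at pH 6. Try omitting it, then recheck preservation.
2. Saccharin, another aromatic anion, also pairs with CPC. Try sucralose instead.
3. Mint oil, and especially any polysorbate or similar solubilizer in the flavor, can trap CPC. Ask your flavor supplier what it contains and use the minimum.

Test 0.05% CPC at pH 6 with each separately, alongside plain CPC and the full mouthwash, for 30 seconds. If a mixture leaves no plaques, shorten the exposure before clearing that ingredient. If none reproduces the loss, omit all three and add them back cumulatively. Confirm the fix at bench scale before another pilot batch.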